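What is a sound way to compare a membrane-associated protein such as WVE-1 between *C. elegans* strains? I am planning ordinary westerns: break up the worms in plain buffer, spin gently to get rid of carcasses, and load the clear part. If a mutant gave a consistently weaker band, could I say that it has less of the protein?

Not from those lanes alone. Your carcass spin is also a fractionation. Without detergent, even 1,000 rpm brings down plenty of WVE-1, and how much depends on the strain, so a mutant with a normal total can look depleted. Keep a portion of each lysate before spinning. Afterward, suspend the pellet in as much buffer as you took off, and run equal volumes of whole lysate, supernatant and pellet. The last two should add up to the first. Claim a reduction only if the whole lysate shows one.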